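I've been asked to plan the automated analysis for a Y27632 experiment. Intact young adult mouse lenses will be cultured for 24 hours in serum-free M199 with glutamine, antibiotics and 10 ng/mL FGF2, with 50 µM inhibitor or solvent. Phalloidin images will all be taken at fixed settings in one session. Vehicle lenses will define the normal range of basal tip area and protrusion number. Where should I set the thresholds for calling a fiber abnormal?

Drift between imaging days would be the usual objection, but a single session at fixed settings deals with it. What gives me pause is that "normal" will be defined by tissue that has spent a day in a signalling molecule. If something given to every sample shifts the measured trait, thresholds inherit the shift, and no comparison among those samples can expose it.

Our FGF2 does act on both traits. In the 5–25 ng/mL range, tips pack more tightly and protrusions are suppressed more than maintenance calls for. My reference range would therefore lean toward small, bare tips. The program could flag a healthy fiber with lamellipodia as abnormal, and miss a drug-induced loss of protrusions.

So the medium has to be settled before the thresholds. Ten nanograms per millilitre sounds modest beside the 100 used to differentiate explants, but an intact lens needs only about 1 ng/mL over this period. I'll ask for 10 µL of 1 µg/mL stock per 10 mL in every group.

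Since that figure is based mainly on appearance, I'll also request freshly fixed lenses and align everything at the fulcrum. Vehicle lenses should match them in both the smooth hexagonal zone and the lamellipodial zone behind it. If they don't, we'll try 0, 0.5, 1 and 5 ng/mL, and I'll set separate thresholds for each zone at the closest dose.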